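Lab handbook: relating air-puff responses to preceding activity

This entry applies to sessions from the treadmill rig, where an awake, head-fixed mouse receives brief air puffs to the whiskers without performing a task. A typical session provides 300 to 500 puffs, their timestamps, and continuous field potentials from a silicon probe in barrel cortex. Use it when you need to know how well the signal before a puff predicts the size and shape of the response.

Repeat these steps for every session. Step 4 has the greatest influence on the answer.

1. Assign 30% of puffs to a test set. You will compare many candidates and need untouched data to judge the winner.
2. Select one site near layer 4, subtract onset voltage from the first 25 ms of each response, and retain two principal components. These capture the waveform compactly. Further sites generally contribute nothing, and current source density predictors tend to hurt.
3. Calculate level as the mean of the 10 ms before onset minus the mean from 1000 to 200 ms before onset. Use causal filters, because others can leak the response into this value.
4. Calculate a family of ratios, power(a–b Hz)/power(1–50 Hz), from the previous two seconds. Include several values of a starting at 1 Hz, and values of b from 5 to no less than 40 Hz. The textbook 1–5 Hz numerator was inherited from anesthetized preparations, while quiet and active waking differ up to roughly 20 Hz. Keeping it may sacrifice a third of the variance you could explain, which no classifier can win back. Ending the sweep near 10 Hz usually misses the best band too.
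5. For each ratio, train a support vector machine on that ratio and level to identify each weight's quintile. Output the quintile mean, so that a waveform can be reconstructed.
6. Select the band by five-fold cross-validation within the training set, since the optimum varies between recordings. When tuning is impossible, begin with about 1–27 Hz.
7. Score the selected band and 1–5 Hz on test puffs as 1 − (summed squared prediction error/summed squared deviation from the mean response). To guard against chance, require a gain above two resampling standard errors and no skill on shuffled trials.
8. Log the band with the score, because the score depends on it.

Retune for tasks, spikes, shorter windows or other areas, where these expectations are untested. Do not assume a wide band helps in anesthetized mice.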